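Skimming, I'd have blamed an unstable fold for a receptor's poor display on yeast. But simply trimming a short hydrophobic stretch from the end of its outer region can improve display greatly. That stretch probably makes the protein clump and stay inside the cell.

My other reading was on talin, which closes up on itself. Deleting one of its established binding domains can increase the partner it pulls down, possibly by opening up other sites. Both proteins can do more with less, apparently because the lost part was a hindrance.

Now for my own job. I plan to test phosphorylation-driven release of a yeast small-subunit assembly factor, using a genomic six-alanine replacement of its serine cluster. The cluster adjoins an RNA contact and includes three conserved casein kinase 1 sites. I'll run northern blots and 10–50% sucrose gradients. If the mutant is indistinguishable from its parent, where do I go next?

I'm counting every additional change as an additional loss, when some could take away a hindrance. The activity I'm scoring is leaving the particle, and what hinders leaving is binding. My three extra substitutions could therefore act like the receptor trim or the talin deletion, in outcome if not mechanism. I'd get normal release and abandon the kinase too soon. Unlike the receptor people, though, I have nothing further to trim, so I must work backwards.

A complete serine mutant can mask the defect of a partial one, probably because it falls off without needing phosphate. I know of just one factor that does this, but I won't wait to be disappointed. I'll build the conserved triple alanine, its overlapping pairs and the complementary triple alongside the six-site allele. All get gradients and northerns. If a subset is retained and the full mutant isn't, I'll deplete the kinase: a bypassing mutant should keep leaving while wild type stays bound.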